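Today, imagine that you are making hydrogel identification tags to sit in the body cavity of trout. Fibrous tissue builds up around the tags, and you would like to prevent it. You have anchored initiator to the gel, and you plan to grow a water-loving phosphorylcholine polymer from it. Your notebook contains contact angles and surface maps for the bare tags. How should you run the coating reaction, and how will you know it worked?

Your biggest decision is how long to let the chains grow, and the answer is about ten repeat units. You may be tempted by a thick coat that water races across. But a brush micrometres deep can roughen a gel and draw a capsule several times thicker than the bare material would. The texture probably outweighs the benefit of hydration.

So first, put sacrificial initiator into the solution. It starts free chains that compete for monomer and later wash away. Chain length is roughly conversion times monomer concentration divided by free initiator concentration.

Second, place the tags in water with 500 mM monomer and 50 mM 2-hydroxyethyl 2-bromoisobutyrate. There is your ten to one. Include 10 mM sodium bromide, plus copper(II) bromide and tris(2-pyridylmethyl)amine at 1:4. The recipe's 50 mM catalyst is unusually high, so try less and measure leftover copper.

Third, bubble argon through for at least 30 minutes, illuminate at 365 nm for 20 hours, and wash well.

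Fourth, find conversion from the loss of vinyl NMR signal against an internal standard, calculate chain length, and look for phosphorus on the surface. You should see no distinct layer in electron microscope sections, and the contact angle should hardly budge. Don't be disappointed! If a moderately wettable gel now wets completely, that is when you worry.

Fifth, scan coated and bare tags by optical profilometry without changing the settings. You want around 1.5 µm RMS, and nothing rougher than bare. A severalfold increase means a new batch with more free initiator.

Finally, implant both kinds and compare how often capsules form, their thickness, and their collagen per area. Neither wetting nor protein adsorption can reliably tell you that. This advice rests on narrow evidence from mice, so trout may differ, and coatings that are thick but smooth might also work.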